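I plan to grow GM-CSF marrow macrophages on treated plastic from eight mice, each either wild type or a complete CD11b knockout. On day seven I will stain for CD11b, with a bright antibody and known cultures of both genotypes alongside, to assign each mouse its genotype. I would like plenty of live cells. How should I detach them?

Best answer: You will be reading a surface protein after releasing the cells, and digestion can remove more than it is aimed at. Protease meant for the outside of bacteria, for example, also destroys internal protein when the envelope leaks. With your cells, warm Accutase lowers CD11b staining, probably by proteolysis, which matters when brightness is being used to measure abundance.

Your choice, however, is between present and absent. The loss is partial, so wild-type cells remain positive, while complete knockouts have no CD11b under any harvest. Some dimming cannot swap those answers.

Use an ordinary warm harvest. Rinse with calcium- and magnesium-free PBS, give Accutase five minutes at room temperature and ten at 37°C, and scrape off the remainder. Then wash, stain, and score live cells against your known cultures.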